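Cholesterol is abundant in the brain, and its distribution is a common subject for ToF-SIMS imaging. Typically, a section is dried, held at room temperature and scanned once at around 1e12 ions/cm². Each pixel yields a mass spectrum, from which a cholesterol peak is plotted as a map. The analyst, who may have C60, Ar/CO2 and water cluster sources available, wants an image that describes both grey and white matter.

It seems sensible to select Ar/CO2 because it fragments cholesterol less than C60. However, a molecule must also be ejected and ionised to be counted. A 70 keV Ar/CO2 cluster of 6,000 constituents carries only about 0.3 eV/u, near the 0.2 eV/u below which yields decline, and it lacks water's help with ionisation. C60 at 40 keV carries about 56 eV/u and gives more positive-mode cholesterol signal despite the extra fragmentation. Greater sputtering is a plausible but unproven explanation.

First, settle the ion and beam together. For [M+H−H2O]+ at m/z 369.35, start with water whenever grey matter is needed. Ar/CO2 can nearly lose that tissue. C60 ranges between labs from the strongest beam to one that barely detects grey-matter cholesterol, and whether beam energy explains this is unknown. For [M−H]− at m/z 385.35, use water, since both alternatives are weak in grey matter. Water also suits accompanying intact lipids.

Second, set the cluster size:

n = beam energy / (target energy per mass × mean constituent mass).

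For water at 70 keV, aim for 0.20 eV/u in positive mode (about 20,000 molecules) or 0.35 eV/u in negative mode (about 11,000). For Ar/CO2, try 0.35 and 0.5 eV/u respectively, but do not expect tuning to overtake C60 in positive mode.

Third, confirm on spare tissue at matched dose, because water's lead on pure films may not carry over to brain. Average about five areas each in cortex and corpus callosum, and compare yield = counts / (dose × area).

Finally, inspect the map. Nearly empty grey matter suggests poor sensitivity or matrix suppression and should be rechecked with water. Compare the callosum-to-cortex ratio with independent concentrations, and favour water for relative abundance, as it appears less prone to matrix effects.

These rankings rest on limited evidence from one instrument model. C60's advantage over Ar/CO2 should not be assumed for high doses, depth profiles or frozen-hydrated tissue.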